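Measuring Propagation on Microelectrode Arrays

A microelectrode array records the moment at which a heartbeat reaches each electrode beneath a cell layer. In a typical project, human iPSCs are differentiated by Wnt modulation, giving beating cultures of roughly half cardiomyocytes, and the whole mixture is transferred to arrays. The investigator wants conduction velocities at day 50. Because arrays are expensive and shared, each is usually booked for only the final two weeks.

Book the arrays for five weeks instead. A two-week booking means dissociating on day 36, and unpurified cardiomyocytes can lose much of their ability to rebuild a connected sheet at around day 20. Older cells tend to settle into poorly linked clusters. The electrodes then register delays and dropped beats caused by handling, and the usual recovery period cannot be relied on to remove them.

Transfer the cells on days 12-18, once they beat in a coordinated way. Day 15 is a convenient target. Use about 5 minutes of TrypLE at 37°C, and seed on Matrigel in RPMI/B27 with 10 µM Y-27632. Allow at least 10 days before recording, and complete all ageing on the array, which here takes 35 days. Give every group the same transfer day, and keep undissociated wells as age-matched controls.

Healthy local signals do not establish uniform propagation, and neither does staining for sarcomeres or connexin 43. Optically map larger sister sheets prepared on the same schedule. Require 1:1 capture and unbroken wavefronts at both 60 and 100 bpm. At the faster rate, take calcium traces from two equal regions at least 10 mm apart along the wave's path, align their first peaks and calculate the correlation. Treat 0.8 or above as a provisional pass, calibrated against your controls because noise also lowers it. Compare velocity and maximum capture rate with those controls, and check that a pixel-by-pixel amplitude map shows branching, connected paths rather than islands.

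The age limit is approximate, unexplained and based on one laboratory's work. For a new line, replate on days 14, 18 and 24 and map at one common age. The limit has not been established for other dissociation methods, and purified or commercial cardiomyocytes often form conducting sheets when plated later.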